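Leave a protein overnight with tenfold excess maleimide dye, and it can glow even though its intended attachment site, a cysteine, is blocked. The dye has reacted with amines. Pushing a poor labelling reaction harder simply gives you more of the wrong product.

Or make a protein in blood-cell lysate for a degradation assay. The lysate's enzymes can also attach phosphates, giving it a head start towards a protected state, and you underestimate how much is degradable. In each case, a mixture hired for one reaction performs another.

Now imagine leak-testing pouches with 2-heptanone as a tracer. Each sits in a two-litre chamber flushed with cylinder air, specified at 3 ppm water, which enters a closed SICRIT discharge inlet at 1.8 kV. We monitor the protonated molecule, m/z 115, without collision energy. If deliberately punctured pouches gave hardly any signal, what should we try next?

You might add more tracer, much as you might add more dye. But we are again trusting reactive conditions to stop at our chosen product, and whatever reacts differently drops out of the count. The discharge is our labelling mixture or lysate, and 115 is our correctly prepared protein. Lose it, and leaking pouches pass inspection.

What happens to it is something you have to know about this source. With so little water, you might predict NO⁺ adducts, yet proton transfer can still dominate. It comes from m/z 29, probably N₂H⁺, and releases enough energy to break nearly all the ketone. The scan looks as though you had fragmented 115 in a collision cell.

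So scan pure tracer from m/z 10, looking for fragments at 45 and 55. Then send three quarters of the inlet flow through a pure-water bubbler, wait eight minutes or more, and retest the punctured pouch at constant humidity, expecting 115 and its hydrate.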